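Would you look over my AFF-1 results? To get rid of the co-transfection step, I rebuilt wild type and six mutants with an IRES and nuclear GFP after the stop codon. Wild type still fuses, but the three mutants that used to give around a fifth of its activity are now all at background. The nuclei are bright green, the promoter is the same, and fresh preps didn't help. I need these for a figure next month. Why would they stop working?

My best bet is the IRES cassette, which can make a weak fusogen look inactive even though the protein is unchanged. The mechanism is uncertain, but you may be making less AFF-1. Wild type can have enough to spare while weak mutants fall below the threshold for fusion. Bright nuclei don't exclude this, since GFP is translated separately and is stable.

Transfect old and new versions side by side, including a wild type dilution series, and compare fusion and AFF-1 levels at matched times, ideally by surface biotinylation. If levels are lower, try more DNA or move GFP to its own promoter, checking that this restores the weak mutants. If they match, sequence the whole plasmids and score both sets using the same marker, since co-transfection may have selected for highly expressing cells.

For next month's figure, I'd return to the original co-transfection now, running all seven constructs together in three independent experiments. If the three mutants fuse again, report them as reduced, with detection depending on the construct.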